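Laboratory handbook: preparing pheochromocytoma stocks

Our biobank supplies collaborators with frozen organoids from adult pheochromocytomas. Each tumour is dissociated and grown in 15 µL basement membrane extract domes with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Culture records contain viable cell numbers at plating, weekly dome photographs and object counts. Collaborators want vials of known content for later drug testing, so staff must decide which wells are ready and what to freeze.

Select and collect material from the whole well. Organoids can arise outside the dome from around two weeks, while cells inside form a web that contracts into a dense cluster at around four. Freezing only the dome's contents could bank that cluster and leave the organoids behind.

1. Take wall-to-wall 4× scans at plating and weekly, including the floor and the full dome depth. Record the original outline and examine structures at 10× or 20×. Start now for existing cultures, because their dome photographs cannot show that a well is empty.
2. Look for attached and loose organoids before each feed. Pipette gently from a clear spot and examine the spent medium, so that future stock is not discarded.
3. Tally outside organoids, inside organoid-like structures and dense clusters separately. Use one size cutoff so that donors are comparable, and exclude aggregates seen at baseline.
4. Choose wells by organoids per viable cell plated, noting location and day and omitting clusters. Keep slow cultures beyond six weeks, since first passage can take five to nine.
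5. Save the medium and rinse the surrounding floor into a collection tube before dissolving the dome. This order secures the outside organoids before they can mix with its contents.
6. Give dense clusters their own labelled tube. Their markers resemble those of organoids, so staining may not reveal a mix-up, and their role is unknown.
7. Rescan the emptied well and compare recovery with the last count to detect material left behind.
8. Compare an aliquot with the source tissue for synaptophysin, chromogranin A, SOX10 and nestin. Expect weaker chromaffin staining and declining metanephrine secretion.
9. Thaw a test vial before promising viable stocks, because recovery after freezing has not been established.

These precautions rest on limited observations. Use each donor's scans to confirm where growth occurs, particularly with hereditary tumours or altered media.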